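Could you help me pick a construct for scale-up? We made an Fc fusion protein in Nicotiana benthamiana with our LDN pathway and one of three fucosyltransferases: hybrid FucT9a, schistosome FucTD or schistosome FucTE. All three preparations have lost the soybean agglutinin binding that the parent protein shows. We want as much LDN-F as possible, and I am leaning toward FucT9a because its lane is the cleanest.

Ranking by lost lectin signal is customary, but antennae without GalNAc go just as blank as LDN-F. Expect substantial fucosylated terminal GlcNAc from FucT9a, and mostly LDN-F from FucTD or FucTE. The evidence covers only one carrier, so measure yours.

Release glycans with PNGase A and take mass spectra before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Both fucosylated products survive, but the one lacking GalNAc is 203 Da lighter on the same core. Count it separately, and scale up the construct with the largest LDN-F share of total glycan intensity after digestion.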